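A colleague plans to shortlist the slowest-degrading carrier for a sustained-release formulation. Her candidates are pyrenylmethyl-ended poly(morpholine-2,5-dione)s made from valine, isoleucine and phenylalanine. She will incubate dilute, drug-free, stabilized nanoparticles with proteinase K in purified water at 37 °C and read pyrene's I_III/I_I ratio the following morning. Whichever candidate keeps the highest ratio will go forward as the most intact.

This could select the wrong carrier. Degradation lifts these ratios from about 0.6 to a peak, after which they partly subside, so one morning reading cannot rank them. She should record full curves and verify direction with base-hydrolysed controls, blanks and dynamic light scattering; only phenylalanine's base response is established. Peak time is no carrier lifetime, as about a third of the count rate remains. If only hydrolysed controls rise and lose counts, she should advance the latest-peaking polymer, and otherwise choose by scattering. She should then retest it drug-loaded and in serum, where this behaviour is unverified.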